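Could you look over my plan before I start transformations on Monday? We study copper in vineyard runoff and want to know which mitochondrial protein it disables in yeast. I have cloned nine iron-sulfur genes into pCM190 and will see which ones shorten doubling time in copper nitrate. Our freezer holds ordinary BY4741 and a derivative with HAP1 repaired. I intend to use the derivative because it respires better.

Transform ordinary BY4741 first. Its mild respiratory defect can be what makes an extra dose of the target useful. Repairing HAP1 suppresses ferredoxin's protection against copper, so your plan could miss a real target.

Compare each construct with empty vector at a dose that slows growth without stopping it. Then move hits into the repaired derivative to check background dependence, which remains thinly documented. Keep those that fade, and test whether partial loss of function makes that strain sensitive to copper. Leave antioxidant genes intact, since deleting SOD2 can make extra ferredoxin harmful.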